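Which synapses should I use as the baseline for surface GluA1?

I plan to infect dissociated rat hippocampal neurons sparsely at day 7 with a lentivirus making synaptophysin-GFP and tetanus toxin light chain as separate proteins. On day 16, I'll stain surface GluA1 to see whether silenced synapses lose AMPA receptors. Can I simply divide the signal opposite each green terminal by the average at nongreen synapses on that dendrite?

Best answer: Take your baseline from green synapses in sister cultures given a virus encoding only synaptophysin-GFP. Infect both sets on day 7, stain on day 16, and score spines clearly contacted by a green terminal.

In your system, many terminals that lack intact VAMP2, the toxin's substrate, show no GFP. Even a stringent cutoff therefore can't guarantee an active neighbor, and silent synapses in your denominator would pull the ratio toward one. Sister cultures are a precaution that hasn't been tested head to head with neighbors, but they keep toxin out of the baseline. Plate the extra coverslips.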